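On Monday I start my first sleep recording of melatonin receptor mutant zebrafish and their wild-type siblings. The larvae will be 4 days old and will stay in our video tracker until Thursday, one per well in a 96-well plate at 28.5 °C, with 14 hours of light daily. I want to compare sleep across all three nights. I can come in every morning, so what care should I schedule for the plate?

The customary routine is to leave wells open for oxygen and add water each morning, but salts then concentrate between visits and plunge at every refill. That may explain the weaker behavior reported in open plates, though the link is untested.

Instead, fill to the rim on Monday, dry the top surface, and seal with optical qPCR film. Larvae this young tolerate it without evident harm. Include spares, because wells with bubbles can track badly and must be excluded. Leave everything closed until Thursday, then look for new bubbles and verify that wild types kept their daytime activity.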